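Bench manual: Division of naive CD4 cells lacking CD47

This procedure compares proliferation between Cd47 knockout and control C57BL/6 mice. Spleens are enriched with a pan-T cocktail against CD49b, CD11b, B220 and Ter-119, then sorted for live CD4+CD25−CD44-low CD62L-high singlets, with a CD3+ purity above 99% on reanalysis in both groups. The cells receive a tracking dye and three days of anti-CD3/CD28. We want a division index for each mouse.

Plate equal live counts and analyze dye dilution in the standard way. Unequal mixtures are a concern when the magnetic product goes straight into culture. Immature NK cells lacking CD49b, CD11b and B220 escape depletion, are more plentiful in knockouts, and divide alongside T cells. Here the sort requires CD4, which those cells lack, so they are already gone. No extra NK staining or seeding correction is needed.

1. Label all samples at the same cell density and dye concentration, so that their starting peaks are comparable.
2. Count after washing, because labeling loses cells, and seed 50,000 live cells per well in triplicate.
3. Put both genotypes on each coated plate, so that coating differences cannot imitate a genotype effect.
4. Keep an unstimulated well for each mouse to locate the undivided peak.
5. At harvest, gate live singlets, leaving room for enlarged blasts, and fit the generations to obtain the division index.
6. Average the replicate wells before comparing groups, since the mouse is the experimental unit.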